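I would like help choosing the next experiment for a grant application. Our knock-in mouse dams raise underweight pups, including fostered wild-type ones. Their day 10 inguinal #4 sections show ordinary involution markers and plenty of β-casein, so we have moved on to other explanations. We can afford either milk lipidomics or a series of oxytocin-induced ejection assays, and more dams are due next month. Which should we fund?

All your sections come from #4, so involution remains a candidate. Thoracic #3 can regress in a dam whose #4 markers look normal, and that could mislead either experiment. How often this happens is unknown, so check next month's dams before spending. Collect #3 and #4 from each, keeping even tiny glands, and compare genotypes separately at each position for alveolar loss, elevated pSTAT3 and cleaved caspase-3, and lowered pSTAT5. If #3 has regressed, pursue that, starting with whether it was suckled. If both are normal, your proposed experiments become better bets.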